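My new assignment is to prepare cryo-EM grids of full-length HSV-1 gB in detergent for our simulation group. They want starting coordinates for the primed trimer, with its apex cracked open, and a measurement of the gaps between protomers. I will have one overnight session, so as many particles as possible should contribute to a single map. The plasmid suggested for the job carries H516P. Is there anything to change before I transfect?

I would have to replace this plasmid if they wanted closed prefusion gB, because H516P, like N511P, holds the full-length, solubilized protein open. That job would call for wild type or S392C/A527C.

Their target, however, is the primed trimer, and H516P supplies it uniformly. With wild type, only about a tenth of my particles would be in that state, and most of the night's images would go to waste. The usual construct suits this request, so I will transfect H516P and prepare the grids as normal.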